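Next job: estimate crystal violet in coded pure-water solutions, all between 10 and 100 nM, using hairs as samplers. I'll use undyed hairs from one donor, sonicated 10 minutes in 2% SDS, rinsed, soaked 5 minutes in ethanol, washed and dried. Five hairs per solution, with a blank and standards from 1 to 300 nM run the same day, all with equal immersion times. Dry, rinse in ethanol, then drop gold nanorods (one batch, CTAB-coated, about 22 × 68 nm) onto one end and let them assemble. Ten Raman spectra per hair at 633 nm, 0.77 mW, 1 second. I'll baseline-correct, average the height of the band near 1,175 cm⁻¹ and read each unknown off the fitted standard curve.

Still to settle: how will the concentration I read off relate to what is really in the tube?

The obvious reading is that the value from the curve estimates the concentration in the tube directly. The band near 1,175 cm⁻¹ belongs to crystal violet, 633 nm is close enough to the dye's absorption to add resonance enhancement, and the standards bracket the whole 10 to 100 nM range.

What could undo this is that I am measuring dye retained on hair. Hair takes up the cationic dye, the ethanol rinse removes some, and only the part close to the nanorods gives much signal. The amount seen could therefore be a small and unknown fraction of what was in solution.

For that to bias the answer, though, the relationship between concentration and signal would have to differ between unknowns and standards. That could happen if the unknowns contained salts or competing organics, or were sampled with different hair or for longer. Here they are in pure water, and the donor, cleaning, immersion time, rinse, nanorod batch, instrument settings and day are all shared. Uptake, rinse losses and enhancement are therefore built into the curve. I don't need to know them separately, and uptake need not reach equilibrium.

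Uneven nanorod assembly and differences between hairs will add scatter, with no reason to push the unknowns consistently up or down. I'll average the ten spectra for each hair and treat the five hairs as the replicates. The response may bend as binding sites fill, so I'll fit the shape the standards show and carry both the fit uncertainty and the spread between hairs into each estimate. Intervals will be wider wherever the curve is shallower.

The direct reading holds. The concentration I read off should match what is in the tube, within the scatter of the calibration, with no correction needed for uptake or recovery.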